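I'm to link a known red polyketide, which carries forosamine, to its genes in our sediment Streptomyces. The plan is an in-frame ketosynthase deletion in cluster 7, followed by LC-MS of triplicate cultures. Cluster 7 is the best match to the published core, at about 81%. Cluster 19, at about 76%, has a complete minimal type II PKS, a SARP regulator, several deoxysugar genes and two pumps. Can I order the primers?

Polar effects on downstream genes are the obvious worry, but an in-frame deletion should avoid them.

I'm less comfortable with choosing between relatives by the parts they all have. A conserved enzyme can be handed down into pathways with quite different outputs, so its percentage identity probably tells me mostly where it came from. Five points at this distance needn't identify a product.

For me, those inherited parts are the core genes, and they're all that recommends 7. The unusual thing about the molecule is its sugar, and the plausible genes for that are in 19. I could spend weeks making a mutant that stays red, then blame redundancy. I'm tempted to say that 7 makes the backbone and 19 decorates it, but 19 has no evident need to borrow a backbone.

The primers can wait for a tblastn search of the whole genome with SpnO, SpnN, SpnQ, SpnR and SpnS. If all five have good hits in 19, with a glycosyltransferase nearby, my working hypothesis is that 19 makes the whole molecule, even if it loses on each core gene. The evidence for this is thin and other labs' results are mixed, so I'll compare transcripts from both clusters in red and nonproducing cultures. If 19 follows the colour, I'll delete its ketosynthase instead, and accept the assignment only if the compound goes and complementation recovers it.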